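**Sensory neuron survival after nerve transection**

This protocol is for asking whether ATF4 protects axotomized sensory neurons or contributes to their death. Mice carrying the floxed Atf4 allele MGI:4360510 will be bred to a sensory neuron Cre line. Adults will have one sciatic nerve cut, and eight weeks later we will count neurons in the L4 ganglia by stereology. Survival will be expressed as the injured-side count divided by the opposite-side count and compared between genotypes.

A quick reading of equal survival with and without Cre would be that ATF4 is irrelevant, when neither group may have had any. Homozygotes from at least one colony of this line fail to induce detectable ATF4 in ganglia after nerve crush, with no Cre present. Complete these steps before breeding the counting cohort.

1. **Intercross heterozygotes without Cre.** This supplies true wild-type littermates. Until tested, regard the homozygotes as deficient throughout the body. Their reported small eyes, low weight and poor survival point that way.

2. **Injure about three homozygotes and three wild types.** Use the transection planned for the study, and collect ganglia from both sides at 24 hours. ATF4 needs inducing, so resting tissue alone cannot settle the question.

3. **Blot for ATF4, p-c-Jun and a loading control.** A rise in p-c-Jun shows that the injury registered, and it still occurs in deficient mice after crush. Injured wild types must give a clear ATF4 band. If they do not, fix the timing or detection before judging the homozygotes.

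4. **Compare the ATF4 bands between genotypes.** This is the deciding step. Ddit3 and Ppp1r15a transcripts are no substitute, because injured deficient ganglia still induce them. Sequencing cannot measure remaining protein either, and a stock with neo removed needs the same blot.

5. **If the bands match, confirm that Cre removes the protein.** Cre-negative littermates are then a sound reference for survival.

6. **If the homozygote band is weak or missing, change tools.** Adding Cre cannot isolate a neuronal role when the gene is already impaired without it. Choose a validated allele or knockdown, and measure any knockdown in the ganglia, since suppression can be incomplete.

Book the eight-week cohort with the floxed line only if it passes step 5. Otherwise, book it with the replacement tool and wild-type controls.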